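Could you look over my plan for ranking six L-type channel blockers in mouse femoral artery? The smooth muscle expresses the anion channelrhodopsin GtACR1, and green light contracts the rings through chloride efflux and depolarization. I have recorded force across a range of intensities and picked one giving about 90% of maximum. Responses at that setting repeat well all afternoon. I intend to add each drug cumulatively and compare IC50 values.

Stimulating near maximal force is the usual choice, and its flaw appears when the opsin conducts calcium. With ChR2(H134R), bright light apparently lets in enough calcium to sustain contraction despite L-type block, so drugs look weak. ChR2 also passes protons and can alkalinize the cells. Its users need light-response curves with and without nifedipine to find where block is still complete.

Your rings, however, express GtACR1, which conducts anions. It offers no path for calcium or protons, and its depolarization still relies on native channels to admit calcium. The ChR2 ceiling does not apply, so keep your chosen intensity.

Record a stable baseline response, equilibrate each drug concentration, and repeat the same illumination. Express plateau force as a fraction of baseline, correct for drift using parallel vehicle rings, and fit inhibition against log concentration to obtain each IC50. Include 1 µM nifedipine as the ordinary positive control, and check that the drugs are stable under your lamp. Report the values as potencies against contraction, since force measures channel activity indirectly.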